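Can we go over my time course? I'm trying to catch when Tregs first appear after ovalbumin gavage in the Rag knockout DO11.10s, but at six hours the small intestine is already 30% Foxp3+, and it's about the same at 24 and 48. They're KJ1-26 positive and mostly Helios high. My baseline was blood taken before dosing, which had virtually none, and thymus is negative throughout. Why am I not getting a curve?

Those Tregs were almost certainly there before dosing. On ordinary chow, this line can match or exceed wild-type gut Treg frequencies without ovalbumin, despite having almost none elsewhere. Six hours is too short for that much induction, and blood cannot provide a gut baseline. The background varies between labs, so stain small intestine from three undosed littermates, then consider:

1. Most likely, another food or microbial antigen stimulates the receptor. Start a purified casein or amino acid diet before weaning, and separately try antibiotics, to see which reduces them.
2. They may already have met ovalbumin. Check chow and treats for egg, and shared equipment for contamination.
3. Gut autofluorescence may mimic staining. Check with a Foxp3 fluorescence-minus-one control, viability dye and dump channel.

Helios also appears in peripherally induced Tregs, so it fits your negative thymus. Diet may not remove them all, but if the baseline becomes low, sample days 0, 1, 2, 3 and 5, including mesenteric nodes and absolute counts. Otherwise, follow dye-labelled naive Foxp3-negative cells transferred into BALB/c recipients.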